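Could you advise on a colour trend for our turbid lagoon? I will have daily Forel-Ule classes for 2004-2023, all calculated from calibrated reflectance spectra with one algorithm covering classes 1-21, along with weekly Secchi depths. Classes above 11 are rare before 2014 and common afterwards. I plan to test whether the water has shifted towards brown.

Your classes are calculated from spectra, with the full scale available in every year. A late arrival of high classes is a concern when observers matched turbid water against physical colour sets, because they might seldom have used the brownish Ule set early on. No such set enters your measurements, so that concern gives you no reason to discard early years.

Fit your usual trend to all of 2004-2023, allowing for season and serial correlation. The fit won't identify a cause, but report any rise it supports as a shift towards browner water.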